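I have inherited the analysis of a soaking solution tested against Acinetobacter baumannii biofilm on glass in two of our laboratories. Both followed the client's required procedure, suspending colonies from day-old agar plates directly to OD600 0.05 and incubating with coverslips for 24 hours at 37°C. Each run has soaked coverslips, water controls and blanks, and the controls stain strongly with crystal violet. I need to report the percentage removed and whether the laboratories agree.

With this organism, my first thought is how the inoculum was grown. When liquid starters are used, static ones give much more biofilm on glass than shaken ones, even at matched OD. If one laboratory shook its broth and the other did not, they would be testing the solution on quite different films. Shaking at both could leave little signal to remove.

Here there was no liquid starter. Both laboratories went straight from plates of the same age, so there is no difference in starter agitation to carry over. The controls also give plenty of signal. I have no reason to alter the procedure or request new cultures.

I will analyse the data in the normal way. For each run, I will subtract its blank, divide the mean soaked reading by the mean water reading, subtract that ratio from one and multiply by 100. Using independent runs as replicates, I will report each laboratory's mean and a confidence interval for their difference. The report will state how the inoculum was made and that the percentages refer to stained biomass.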